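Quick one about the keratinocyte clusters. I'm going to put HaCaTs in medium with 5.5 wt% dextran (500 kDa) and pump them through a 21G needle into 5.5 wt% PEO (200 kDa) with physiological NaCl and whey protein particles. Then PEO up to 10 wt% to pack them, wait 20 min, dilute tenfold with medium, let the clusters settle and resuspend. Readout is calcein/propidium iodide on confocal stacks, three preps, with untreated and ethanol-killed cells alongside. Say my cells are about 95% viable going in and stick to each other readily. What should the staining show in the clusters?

The step that looks harshest is raising the PEO, since it pulls water out of the dextran droplets. But 10 wt% of a 200 kDa polymer is only about 0.5 mM. Allowing for its strongly non-ideal behaviour, I'd estimate the equivalent of a few tens of milliosmoles, against roughly 290 from the medium. Salt and water move between both phases, so the droplets can shrink considerably without concentrating salt around the cells. The cells might lose roughly 10 to 15% of their volume for 20 minutes, which is readily reversible. Substantial killing that quickly would take hundreds of extra milliosmoles, and the tenfold dilution simply returns them to near normal.

The needle is also mild. A 21G bore is about 0.5 mm, so even at 1 ml per minute the wall stress would be roughly 10 to 20 Pa for a fraction of a second, well below what usually ruptures cells. Oxygen shouldn't run short enough to matter either. It diffuses across 100 µm in seconds, and a dead core needs large aggregates and hours or longer.

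You should see predominantly calcein-positive clusters with scattered propidium iodide-positive nuclei, and viability close to the untreated cells, roughly 90 to 95%. The ethanol-killed control should be red throughout. Centres of thicker clusters may look dimmer because dye and light penetrate less well, so score death by red nuclei rather than by weak green.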